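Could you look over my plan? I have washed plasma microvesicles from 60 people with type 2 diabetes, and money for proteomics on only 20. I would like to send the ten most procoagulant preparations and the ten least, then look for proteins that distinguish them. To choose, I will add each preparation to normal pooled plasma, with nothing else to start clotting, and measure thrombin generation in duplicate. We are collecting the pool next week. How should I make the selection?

Ordinarily one would leave out corn trypsin inhibitor and phospholipid and sort by peak, but that would choose your bottom ten largely by noise. Tissue factor pathway inhibitor (TFPI) in the pool damps weak vesicles, giving erratic, unfinished curves whose uncorrected peaks read too high.

Keep those omissions, and also block TFPI. Next week, use tubes chosen for low contact activation, such as Sarstedt Monovette 0.106 M citrate, to keep background thrombin from masking your weakest preparations. Discard the first tube, spin twice at 2,000 g for 15 minutes, and freeze at −80°C.

Give thawed plasma 15 minutes at 37°C with inhibitory anti-human TFPI antibodies, starting your titration at 100 µg/mL. Each well takes 70 µL of this plasma, 10 µL vesicles and 20 µL Tris-buffered saline with 0.5% albumin. Calibrators need the same plasma. Warm for 10 minutes, add calcium and substrate, and read for 90 minutes.

Rank by peak only when treated blanks are flat and weak curves finish. Validation is still limited, so repeat your extremes before paying for proteomics.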